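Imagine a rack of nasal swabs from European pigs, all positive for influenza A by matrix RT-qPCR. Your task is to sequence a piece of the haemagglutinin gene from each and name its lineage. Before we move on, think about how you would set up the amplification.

Choose the pan-HA-SIV pool, which gives each of the four swine lineages its own primer pair. Universal primers sound safer, but at least one set cannot deliver reliable sequence from most of these swabs, however strongly positive. The pool wins back some two thirds of those losses, seldom above Cq 30.

Use 5 pmol per primer in 25 µL of one-step SuperScript III/Platinum Taq mix. Programme 48°C for 30 minutes, 94°C for two, then 45 cycles of 94, 55 and 68°C for 30, 30 and 40 seconds respectively. Finish with two minutes at 68°C, and send those products for sequencing.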